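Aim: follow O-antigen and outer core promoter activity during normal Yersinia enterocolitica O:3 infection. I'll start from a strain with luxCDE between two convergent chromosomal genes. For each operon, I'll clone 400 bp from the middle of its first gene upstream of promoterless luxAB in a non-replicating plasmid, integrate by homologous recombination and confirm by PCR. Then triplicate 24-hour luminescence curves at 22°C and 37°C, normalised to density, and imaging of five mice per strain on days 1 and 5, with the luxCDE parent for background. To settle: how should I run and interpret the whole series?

A non-replicating plasmid integrates by a single crossover, duplicating the cloned sequence and placing the whole vector between the two copies. What survives depends on where that sequence came from. With a fragment internal to a gene, one copy of the gene lacks its end and the other lacks its beginning. The native promoter then drives luxAB, while the remaining operon is separated from it by the vector.

Could these strains still behave normally? Only if the first gene were dispensable and something else drove the downstream genes adequately, and neither can be assumed. Both fragments are internal, so each integration should knock out the first gene and probably reduce expression of those behind it. The luxCDE insertion between convergent genes is much less of a concern, and all strains share it.

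Expect one reporter strain to be defective in O-antigen and the other in outer core. Both can glow and pass the junction PCR. However, these structures contribute to colonisation and resistance to host defences, so a weak signal in mice, especially on day 5, could reflect fewer bacteria. Altered envelopes could also change promoter activity in culture, which density normalisation would not correct. The luxCDE parent supplies only the optical background.

Rebuild before running the series. Clone a fragment spanning each promoter and ending around the start codon, so that integration leaves one promoter driving luxAB and another driving the intact operon. Alternatively, place each promoter fusion at a neutral site. Confirm junctions, insert stability, and parent-like growth and LPS gel profiles at both temperatures.

Then run the triplicate curves as background-subtracted light per unit density, remembering that temperature also affects luciferase itself. A constitutive luxAB control will account for that. In mice, relate light to tissue bacterial counts, with a separate cohort for day 1. The original constructs would report on LPS mutants and should not be used to describe normal infection.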